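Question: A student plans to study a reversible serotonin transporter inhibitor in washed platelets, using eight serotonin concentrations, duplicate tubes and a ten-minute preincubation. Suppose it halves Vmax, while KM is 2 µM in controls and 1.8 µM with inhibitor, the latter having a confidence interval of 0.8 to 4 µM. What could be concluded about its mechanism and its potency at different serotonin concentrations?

Model answer: The textbook reading, pure noncompetitive inhibition, would treat an uncertain difference as no difference. Yet substrate redistributes a cycling protein among its states, so a modest preference for one state can change potency considerably while barely moving the fitted KM.

Serotonin increases the inward-facing population, whose potassium-bound return is slow. With a fraction f of Vmax remaining, relative KM is f + (1 − f)Kiu/Kic, where Kiu and Kic are the apparent inhibition constants for saturated and resting transporter. If Kiu is a quarter of Kic, KM becomes 1.25 µM, comfortably within the interval. Such a compound is about three times more potent at 10 than at 0.1 µM serotonin, a gain the student would miss.

The result therefore supports only "apparently noncompetitive", and does not show that IC50 is independent of substrate. The student should measure whole inhibition curves concurrently at 0.1, 2 and 10 µM serotonin, retaining the ten-minute preincubation and keeping uptake linear. The low-to-high IC50 ratio, with its confidence interval, should be near 1 for pure noncompetitive inhibition and near 3 for this mixed alternative.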